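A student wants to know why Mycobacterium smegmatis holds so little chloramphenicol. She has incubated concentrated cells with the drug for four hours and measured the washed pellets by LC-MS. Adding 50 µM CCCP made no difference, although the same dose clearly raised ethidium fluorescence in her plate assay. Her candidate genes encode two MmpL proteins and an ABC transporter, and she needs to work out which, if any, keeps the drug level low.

Most people would first drop the proton-driven MmpL candidates. To see why that fails, consider how the signal arises.

In a simple steady state, accumulation is proportional to p/(p + k), where p describes passive exchange and k describes pumping. CCCP raises accumulation if it appreciably lowers k. But ethidium has its own k, measured under other conditions, so its response guarantees nothing about chloramphenicol. Such misses have been documented only narrowly, and their cause is unsettled.

Instead, lower k genetically. Deplete each candidate by CRISPR interference for 18–24 hours, alongside a non-targeting control. Then set k to zero in half of each culture with 4% paraformaldehyde for one hour. Confirm that fixation abolishes ethidium's CCCP response while preserving its response to a known wall defect.

Calculate R = depleted/undepleted drug accumulation separately for live and fixed cells. Losing a pump changes k, giving R above one only in live cells. A leakier envelope speeds entry, raising both ratios before equilibrium. Finally, restore guide-resistant active or inactive protein at similar levels. Reversal by active protein alone supports efflux.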